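How long should you watch before calling a response poor? Stimulated horse blood produces a burst of oxidants, measurable as light, that peaks near an hour, against roughly a quarter of an hour reported in pigs. The reason is unknown, but a half-hour recording shortchanges the horse. Any observation period fitted to brisk subjects can do this to others.

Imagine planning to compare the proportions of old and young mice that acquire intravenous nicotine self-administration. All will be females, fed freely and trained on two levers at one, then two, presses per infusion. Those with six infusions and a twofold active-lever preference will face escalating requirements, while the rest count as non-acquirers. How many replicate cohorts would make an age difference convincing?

Every cohort would share one early cutoff, and replication only reproduces a cutoff's bias against slow subjects. Old mice could be the horses here, with lever preference still rising when scoring stops. Adolescent rats can consume substantial nicotine yet discriminate only during escalation, probably because easy infusions make precision unnecessary. Should old mice do that more than young ones, their deficit would be overstated.

Test that possibility in a pilot before choosing the number. Give each age concurrent saline controls, whose upper 95% confidence limit for mean infusions, over the same three sessions, replaces the fixed six. Carry mice above that limit into escalation regardless of preference, and count those that attain the twofold margin there as late acquirers. Compare the age gap with and without them, and size the main experiment using the proportions that include them.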